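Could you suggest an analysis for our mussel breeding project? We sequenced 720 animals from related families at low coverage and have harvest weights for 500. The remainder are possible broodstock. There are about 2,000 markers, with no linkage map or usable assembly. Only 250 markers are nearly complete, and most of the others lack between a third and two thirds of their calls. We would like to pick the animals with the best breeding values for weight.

Most people would first hide some known calls, try to recover them, and fall back on marker averages when the score came out near zero. That can throw away prediction accuracy. Averages make sparsely genotyped mussels look ordinary, while weak estimates drawn from other markers may together preserve family resemblance. The explanation is unsettled, but the benefit tends to be largest with heavy missingness, just where recovery is poorest. Plan to make the decision on harvest weight.

1. Retain markers with up to roughly 70% missing. Your best 250 are unlikely to saturate the genome.
2. Combine all 720 animals and any other genotyped relatives, without their weights. Fill the gaps with marker means and save this baseline.
3. On a copy, run random forest regression. Visit markers from fewest gaps to most, train 100 trees on each one's observed calls with the other markers as predictors, and update its gaps. Leave the dosages fractional.
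4. After every sweep, compute sum((new − old)²)/sum(new²). When it first rises, keep the previous sweep's matrix. Allow ten sweeps at most. If this is too slow, expectation maximization is a much faster candidate.
5. Make the deciding comparison. Divide the 500 weighed animals into folds, predict each held-out fold by GBLUP, and correlate predictions with weights. Repeat with new splits, always giving every matrix the same ones. Test a stricter marker filter this way too.
6. Inspect the correlations within families or stocks, because differences between groups can flatter the overall figure.
7. Refit with the best-predicting matrix and rank the broodstock, even if that matrix recovers hidden calls poorly.

Support for this approach comes from cereals, mostly with randomly placed gaps. Mussel calls may drop out for genetic reasons, so step 5 is how you learn whether it helps your animals.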